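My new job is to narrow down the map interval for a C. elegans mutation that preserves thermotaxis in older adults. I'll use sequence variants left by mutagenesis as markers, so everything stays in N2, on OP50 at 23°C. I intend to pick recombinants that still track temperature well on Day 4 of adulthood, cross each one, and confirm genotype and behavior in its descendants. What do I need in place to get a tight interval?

My interval depends on recovering families from worms that will be almost out of sperm. I'd instinctively just add males and avoid FUdR, since it stops hatching. But a short exposure beforehand actually raises the yield of Day 4 crosses.

So I'll rehearse with my mutant: 25 µM between hours 48 and 72 after egg preparation, then seeded plates without drug, then individual crosses to Day 1 males on Day 4. Untreated siblings get identical handling. If they leave too few viable young and the pulse clearly beats them, I'll pulse the mapping population.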